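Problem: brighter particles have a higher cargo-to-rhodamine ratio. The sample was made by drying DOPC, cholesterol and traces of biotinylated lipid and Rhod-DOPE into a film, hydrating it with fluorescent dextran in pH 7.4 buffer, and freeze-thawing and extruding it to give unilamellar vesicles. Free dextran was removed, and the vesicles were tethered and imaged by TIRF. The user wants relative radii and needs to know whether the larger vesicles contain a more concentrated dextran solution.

Most people would first treat rhodamine as a measure of membrane area and take its square root to get radius. That is the right choice for this sample.

The assumption fails when Rhod-DOPE is premixed into ionizable-lipid nanoparticles assembled in acid. There the anionic dye scales with volume, probably because the cationic lipid draws it into the core with the RNA. These vesicles have one bilayer around water and contain no ionizable lipid. The dye has no lipid core to enter, so proceed as usual.

1. Subtract local background from both channels, correct for bleed-through and uneven illumination, and discard saturated or overlapping spots.
2. Calculate relative radius as r/r_ref = (I/I_ref)^(1/2), where I is the integrated rhodamine signal. For absolute radii, calibrate against an independent size measurement.
3. If the vesicles are not small compared with the evanescent decay length d, divide each signal by the average of exp(−z/d), where z is height. Average over the membrane for rhodamine and over the lumen for dextran. Update the radii and repeat until they settle.
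4. Count vesicles without detectable dextran separately.
5. Calculate relative concentration as dextran intensity divided by rhodamine intensity raised to the power 3/2. For very small vesicles, subtract the bilayer thickness from the radius and divide by the lumen volume instead.
6. Plot log rhodamine against log dextran. A slope near 2/3 is expected when concentration is the same at all sizes.

The rising ratio is therefore no sign of a fault. Contents grow as r³ and membrane as r², so doubling the radius should roughly double dextran/rhodamine. Report a concentration difference only if the value from step 5 changes with size by more than measurement noise can explain.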